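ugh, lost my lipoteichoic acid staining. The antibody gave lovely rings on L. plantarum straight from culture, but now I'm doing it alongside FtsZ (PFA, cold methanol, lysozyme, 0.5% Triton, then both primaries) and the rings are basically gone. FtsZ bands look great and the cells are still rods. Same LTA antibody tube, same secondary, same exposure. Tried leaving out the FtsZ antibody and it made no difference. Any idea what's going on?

You're most likely extracting the LTA. It's held in the membrane by a glycolipid anchor, so methanol and Triton can wash it out, and PFA fixes it poorly. Lysozyme may add to the loss by removing wall.

I'd stain intact cells with the LTA primary and secondary as before, wash, then fix in 2 to 4% PFA for 15 minutes to crosslink the antibodies in place. Then permeabilize and stain FtsZ, preferably without methanol and with the least lysozyme that works.

To find the culprit, compare PFA alone with PFA plus each treatment separately, staining only for LTA. If prelabeled rings still fade, cut Triton to 0.1% for five minutes or omit it. Failing that, stain parallel aliquots of the same culture, though you'll lose the same-cell comparison.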